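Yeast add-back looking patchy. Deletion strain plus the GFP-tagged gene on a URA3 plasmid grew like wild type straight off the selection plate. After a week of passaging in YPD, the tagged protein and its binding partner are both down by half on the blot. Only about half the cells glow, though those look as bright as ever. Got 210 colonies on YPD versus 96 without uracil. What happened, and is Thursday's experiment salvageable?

About half your cells have lost the plasmid, and Thursday is very likely salvageable. YPD gives no selection for URA3, so plasmid-free cells accumulated over the week. Your counts put retention at 46% (96 of 210), which matches the fraction glowing and the halved GFP signal on the blot. The partner is probably down because it is unstable without your protein, which a lane of the plain deletion strain would confirm.

Today, pick two or three colonies from the plate without uracil, check that they glow, and inoculate them into synthetic medium lacking uracil at 30°C. The original selection plate or a frozen stock is even better if you have it handy, since it avoids anything acquired during passaging. One overnight is usually enough from a fresh colony. On Thursday, dilute to an OD600 of about 0.15 to 0.2 in the same medium and allow four to six hours to reach mid-log. Grow your wild-type and deletion controls with empty vector in that medium too. If you lack those, keep the add-back's starter selective and do the final outgrowth of all strains in synthetic complete.

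Before committing the samples, count about 100 cells under the microscope. With a CEN plasmid, expect roughly 80 to 90% or more to glow, while a 2-micron plasmid will look more uneven. A few dark cells are normal even under selection. If there is time, repeat the blot, where both bands should be back up. Should the partner stay low despite good fluorescence, use another colony or a fresh transformant.

If the experiment requires YPD, switch to it for just the last two or three doublings, and plate with and without uracil at harvest to record retention. For longer experiments without selection, integrate the tagged gene. Freeze a selective culture in 15% glycerol this week, and repeat any measurements you need from the passaged culture, since they averaged rescued and deletion cells.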